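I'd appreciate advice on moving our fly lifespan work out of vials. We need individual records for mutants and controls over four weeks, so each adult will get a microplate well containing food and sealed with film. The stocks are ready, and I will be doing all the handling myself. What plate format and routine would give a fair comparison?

Most people would reach for big wells and weekly changes, expecting the food to dry out. However, the likelier killer is condensation, and unequal tolerance between genotypes can imitate a longevity effect. Extra space does not solve that and may reduce survival later in life.

Instead, move mutants and controls alike into new 96-well plates at two- to three-day intervals, aspirating them through a cross cut in the film. Set up only as many as you can transfer about eleven times. Full lifespan is not assured, so retain some vials as a benchmark.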